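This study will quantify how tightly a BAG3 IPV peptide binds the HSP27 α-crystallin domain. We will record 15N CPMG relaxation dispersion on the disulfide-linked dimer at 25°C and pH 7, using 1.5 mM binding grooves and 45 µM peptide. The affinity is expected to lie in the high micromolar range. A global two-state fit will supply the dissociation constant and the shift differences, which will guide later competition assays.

With this domain and such peptides, assuming equal free and bound R2 gives good fits and correct shift differences, but a Kd roughly tenfold too high. We will therefore also run an HSQC titration to about 95% saturation. If the Kd values disagree and groove peaks remain weak, we will verify the groove (P) and peptide (L) concentrations, since missing peptide also lowers the bound population, pB. We will then fix pB ≈ L/(P + Kd) using the titration Kd, float the bound R2, and report the titration affinity.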